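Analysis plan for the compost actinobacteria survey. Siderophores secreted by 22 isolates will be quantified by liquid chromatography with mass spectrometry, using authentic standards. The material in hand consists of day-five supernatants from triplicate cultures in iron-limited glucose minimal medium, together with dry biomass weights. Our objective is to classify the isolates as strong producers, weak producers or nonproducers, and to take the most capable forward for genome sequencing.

Classification will wait until each isolate has been grown in parallel on glucose and on succinate, plus benzoate where feasible. A capable strain can secrete almost nothing on one carbon source, and the favorable source varies between strains. However sensitive the spectrometer, the existing samples show only production on glucose.

We will keep phosphate at full strength unless a comparison shows that lowering it costs no yield. Titers will be reported for every substrate, and each isolate will be ranked by its highest. No isolate will be called a nonproducer from one substrate.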